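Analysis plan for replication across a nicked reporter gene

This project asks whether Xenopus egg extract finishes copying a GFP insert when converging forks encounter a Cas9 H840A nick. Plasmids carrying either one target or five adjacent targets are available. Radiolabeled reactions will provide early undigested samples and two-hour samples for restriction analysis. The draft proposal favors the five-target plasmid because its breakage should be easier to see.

A quick conclusion from the five-target plasmid could wrongly declare repair impossible. Tandem targets can suppress completion, possibly through persistent Cas9 binding, even while broken molecules disappear into larger products. Our primary analysis will therefore use one target.

Nickase will be added for the final ten minutes of licensing, using a guide that does not recognize the loading control. Because single-target results are variable, we will run six replicates, each paired with nuclease-dead Cas9.

Early linear (L) and circular (C) monomer signals will give the collapsed fraction, f = 2L/(L + C), which rapid repair may lower. Late products will be extracted with phenol–chloroform and digested. We will normalize the spanning fragment to a control fragment and to the paired reaction.

We will claim completion only if that value reliably exceeds 1 − f/2, adjusted for replication efficiency. For instance, 40% collapse would leave 80% of control signal without repair.

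If the signal remains at baseline, we will run enzyme-free tandem nicks protected by flanking Tet repressor as a positive control before interpreting the failure.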